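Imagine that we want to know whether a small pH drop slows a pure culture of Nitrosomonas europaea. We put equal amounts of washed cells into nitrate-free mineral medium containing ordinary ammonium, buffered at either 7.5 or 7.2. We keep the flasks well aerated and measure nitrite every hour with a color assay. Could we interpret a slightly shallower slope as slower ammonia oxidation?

Recall when a small decrease deserves suspicion. In one lake, slight acidification lowers rates by 10–15% when they are calculated from the starting ¹⁵N share of ammonium, yet nitrite isotope dilution finds no slowing. That calculation assumes the share never changes, so you would measure it again at the end.

Now look at our flasks. We have no tracer to dilute, and we count the nitrite whichever ammonium it came from. There are also no nitrite oxidizers to remove it. So fit nitrite against time, compare slopes across replicate flasks, and report a reliable decrease as slower oxidation.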